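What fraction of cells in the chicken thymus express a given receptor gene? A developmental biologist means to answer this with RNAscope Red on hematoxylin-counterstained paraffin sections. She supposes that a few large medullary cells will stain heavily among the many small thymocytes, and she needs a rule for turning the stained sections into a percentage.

The rule follows from how a transcript becomes a counted dot.

1. Probe binding leads to a red deposit. Cells with abundant transcript collect many dots or clusters, while weak expressers collect few.

2. A deposit counts only if it is seen. Assume, for illustration, that each is seen independently with probability p. A cell containing n deposits then looks empty with probability (1 − p)^n.

3. When p is low, this probability is substantial for small n but vanishes for large n. Poor visibility thus removes weak expressers selectively, making broad expression look restricted.

4. The deposit also fluoresces, offering another way to see it without restaining. For Tgfb1 in mouse marrow, brightfield highlights strong expressers such as megakaryocytes, whereas fluorescence shows signal in most cells. Crowding and hematoxylin may conceal dots, or fluorescence may simply detect small deposits better. Either leads to the same procedure.

5. That visibility also improves in chicken thymus is an assumption, so look before trusting a negative. Photograph each field in brightfield and then through a TRITC/Cy3 filter. Expose for weak dots and add a shorter frame if clusters saturate.

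6. Observed fluorescence includes any autofluorescence and nonspecific deposit. Estimate these from a matched dapB section at identical settings, distrusting signal that is diffuse or also appears in green.

7. Counting needs boundaries and a cutoff. A reasonable first choice is to overlay brightfield outlines and find the smallest dot count, k, reached by fewer than 1% of dapB cells.

8. Then percent positive = 100 × (cells with at least k fluorescent dots) / (all outlined cells).

9. Lost RNA also lowers counts, so cells below k are "not detected" only when a positive-control probe confirms preservation.

10. The percentage treats weak and strong cells alike, so signal strength needs its own column.

She should identify the cells in brightfield and report the fluorescence percentage from step 8.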